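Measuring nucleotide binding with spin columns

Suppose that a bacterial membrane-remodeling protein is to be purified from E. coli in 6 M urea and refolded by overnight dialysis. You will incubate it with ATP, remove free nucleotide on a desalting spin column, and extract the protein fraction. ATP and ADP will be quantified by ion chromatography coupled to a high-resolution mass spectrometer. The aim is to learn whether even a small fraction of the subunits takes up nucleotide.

Most people would first pass ATP alone through a column and subtract the result. That corrects for leakage and spontaneous breakdown, but misses anything the protein brings along. Synechocystis PspA refolded in this way can show ATP and ADP traces by LC-MS/MS without any ATP addition. Other proteins may differ, so examine yours as follows.

1. Reserve extra protein that will never receive ATP. With fresh reagents, extract two amounts in replicate, together with buffer alone.
2. Inject a solvent blank and confirm that it is clean. Run these extracts next, ahead of all standards and ATP-treated samples.
3. Spike the extracts with trace ATP and ADP. If the spikes are undetectable, improve sensitivity and start again.
4. Inspect the blanks. Signal there means that the assay is contaminated, so clean it up and repeat.
5. Inspect the unspiked protein extracts. If they are empty, this batch needs no correction. Signal that exceeds the blanks and grows with protein amount locates nucleotide in the preparation, although it does not reveal how it got there. In that case, measure every batch.
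6. In the binding experiment, take protein without ATP through the same incubation, column and extraction as the treated protein. Keep the ATP-only control. Extract and inject buffer blanks between treated samples too, since a separate clean run cannot expose transfer from those samples.

If the preparation holds enough nucleotide to alter your answer, begin by trying this correction within a single batch:

Net gain = (mol nucleotide/mol protein with ATP) − (mol nucleotide/mol protein without ATP).

Added nucleotide that simply displaces a resident molecule contributes nothing to this difference. Report the result as net uptake, and show the untreated value beside it.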